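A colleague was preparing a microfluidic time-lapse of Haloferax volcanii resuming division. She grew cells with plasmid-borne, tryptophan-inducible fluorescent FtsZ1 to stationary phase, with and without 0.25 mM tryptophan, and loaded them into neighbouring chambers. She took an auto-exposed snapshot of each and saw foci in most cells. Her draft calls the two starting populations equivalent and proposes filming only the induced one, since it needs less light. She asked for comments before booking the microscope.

A stable protein that assembles with itself can make a visible focus from very little material, so equally common foci do not imply equal expression. Stationary cells without inducer typically carry a few small foci from promoter leakage. Continuously induced cells tend to carry a solitary one that is an order of magnitude brighter. Auto-exposure conceals that gap.

She should film both chambers with the same nonsaturating settings and compare foci per cell, their size and their background-subtracted intensity. If the uninduced chamber looks blank, she can add a labelled panel with its display maximum near a tenth of the induced maximum above background.

Above all, she should supply fresh medium, keeping each chamber's tryptophan level, and examine hours 0, 6, 12 and 18. The faint foci should yield to midcell rings and be gone in roughly half a day, though timing in a chip needs checking. Bright ones that survive suggest inclusion bodies, which imaging alone cannot prove. Her proposed film could therefore mostly track aggregates. If they persist, she should induce more weakly or briefly.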